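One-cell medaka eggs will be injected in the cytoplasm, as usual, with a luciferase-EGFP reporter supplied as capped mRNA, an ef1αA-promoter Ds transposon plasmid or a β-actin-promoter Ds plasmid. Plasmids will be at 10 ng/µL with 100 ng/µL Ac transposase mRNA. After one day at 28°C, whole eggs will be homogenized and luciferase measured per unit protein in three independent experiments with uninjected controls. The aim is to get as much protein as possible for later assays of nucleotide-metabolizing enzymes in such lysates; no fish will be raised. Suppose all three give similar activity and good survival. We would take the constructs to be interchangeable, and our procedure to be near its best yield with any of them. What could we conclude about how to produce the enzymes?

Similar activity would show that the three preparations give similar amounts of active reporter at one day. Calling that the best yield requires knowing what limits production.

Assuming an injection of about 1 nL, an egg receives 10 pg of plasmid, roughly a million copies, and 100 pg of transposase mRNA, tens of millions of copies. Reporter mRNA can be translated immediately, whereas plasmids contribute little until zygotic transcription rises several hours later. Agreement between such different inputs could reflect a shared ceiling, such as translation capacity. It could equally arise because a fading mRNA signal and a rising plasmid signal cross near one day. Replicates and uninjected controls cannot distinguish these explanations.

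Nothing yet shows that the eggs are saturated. Indeed, only a small part of each egg has been targeted. At one day the embryo is a little mass of cells on a large yolk, and the homogenate includes both. The open question is whether a construct delivered to the yolk could make more recoverable protein. Poor delivery to embryonic tissues would be no drawback when no fish will be raised, and the yolk acquires a nucleated syncytial layer that might transcribe plasmids with its own promoter preferences.

Whether this pays off could not be predicted from the stated facts. Limited experimental evidence in medaka indicates that it does for one construct: ef1αA plasmid placed in yolk gives around triple the usual activity, while the other two benefit little, if at all. Survival drops a little. The syncytial layer's role remains a suggestion, and the gain may differ between proteins.

Similar cytoplasmic readings would consequently justify neither treating the constructs as interchangeable nor calling the yield near its best. The enzymes should be produced by yolk injection of 10 ng/µL ef1αA plasmid with 100 ng/µL Ac mRNA, using about a quarter more eggs to cover losses. Repeating the one-day reporter comparison with yolk and cytoplasmic groups side by side will show whether the advantage holds locally.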